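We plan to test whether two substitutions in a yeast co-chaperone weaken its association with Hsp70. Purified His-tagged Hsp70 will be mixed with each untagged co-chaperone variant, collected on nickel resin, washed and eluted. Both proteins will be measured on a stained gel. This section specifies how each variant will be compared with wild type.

The primary outcome will be co-chaperone recovered minus its recovery without Hsp70, using standard curves, fixed Hsp70 input and matched doses. Eluted Hsp70 will be reported separately.

On cobalt beads, wild-type DnaA increases recovery of His-YfdR bait while weakly binding F46A does not, so dividing by recovered bait conceals part of their difference. Whether our proteins behave similarly on nickel is unsettled. We will therefore compare Hsp70 alone against Hsp70 with each variant's highest dose, in triplicate. Unless Hsp70 recovery clearly matches throughout, we will leave the outcome undivided.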